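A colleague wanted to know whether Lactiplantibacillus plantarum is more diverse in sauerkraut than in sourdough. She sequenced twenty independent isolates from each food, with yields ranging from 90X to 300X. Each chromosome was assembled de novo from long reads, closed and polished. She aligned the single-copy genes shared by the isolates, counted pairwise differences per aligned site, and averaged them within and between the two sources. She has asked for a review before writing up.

The analysis is appropriate, and all forty isolates should stay in it.

A wide spread in depth deserves attention when genomes are consensus calls made by mapping short reads to one reference. Thinly covered samples then tend to lose their differences from that reference. Demanding a call in every sample can conceal the trouble, because variable positions fail most often and are thrown out. Such data need a minimum depth for admitting genomes.

These chromosomes, however, were each assembled and finished from their own abundant reads. No shared reference influenced the base calls, and a gene missing from a closed chromosome generally reflects biology. There is no reason to search for a depth threshold or adjust the distances. Comparing shared genes is the normal way to ensure that the sequences are homologous.

She can finish along the usual lines:

1. Confirm that the assemblies pass routine checks for contamination and species identity, since a misidentified isolate would inflate its group's diversity.
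2. Keep the single-copy orthologs, inspect their alignments, and mask stretches that align ambiguously.
3. For each pair of isolates, divide the mismatches by the positions where both have a base. Include invariant positions and leave out gaps.
4. Average the sauerkraut pairs and the sourdough pairs separately to obtain the two values of π.
5. Average the pairs containing one isolate from each food to obtain Dxy.
6. Repeat the calculation with each isolate or cluster of near-identical isolates left out, to see whether one lineage drives the contrast.

The report should call the result core-gene diversity, because it does not describe accessory genes or plasmids. With that label, a stable difference between the two collections can be taken at face value.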